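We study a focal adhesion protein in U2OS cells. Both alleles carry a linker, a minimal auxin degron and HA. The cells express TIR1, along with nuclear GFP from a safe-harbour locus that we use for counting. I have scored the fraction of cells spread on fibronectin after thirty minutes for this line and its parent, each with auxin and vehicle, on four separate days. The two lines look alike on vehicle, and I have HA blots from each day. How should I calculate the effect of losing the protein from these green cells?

An induced-versus-vehicle comparison measures the loss of whatever activity the tagged protein had to begin with. It understates the protein's role when a fluorescent protein fused to the target has already weakened it, because the vehicle cells then act like a knockdown. In a demanding assay, that can erase the difference altogether.

Your GFP is expressed from another locus and is not attached to the adhesion protein. The target carries only a small degron and epitope, so there is no fluorescent fusion to remove. Go ahead with the usual analysis.

1. Check on the HA blots that auxin had depleted the protein by the time you plated the cells.
2. Calculate the fraction spread for each condition on each day. Treat the four days as your biological replicates, and keep the unspread cells in the denominator.
3. Label the parent on vehicle P, the tagged line on vehicle V and the tagged line on auxin I.
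4. Calculate 1 − V/P for each day. This is the tagging cost, which is worth reporting because even small tags sometimes do harm. Since your lines look alike on vehicle, it should be near zero.
5. Compare the parent with and without auxin to confirm that the compound itself doesn't alter spreading.
6. Calculate the depletion effect, 1 − I/V, for each day. Report the mean with a confidence interval, and show the individual values.

With those controls in order, read the result at face value. A clear drop means that the protein contributes to early spreading. An effect near zero with a narrow interval means that this degree of depletion makes little difference under these conditions. Neither outcome calls for a new construct. If you move on to another assay, such as migration, include the parent again, because normal spreading only validates the line for spreading.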